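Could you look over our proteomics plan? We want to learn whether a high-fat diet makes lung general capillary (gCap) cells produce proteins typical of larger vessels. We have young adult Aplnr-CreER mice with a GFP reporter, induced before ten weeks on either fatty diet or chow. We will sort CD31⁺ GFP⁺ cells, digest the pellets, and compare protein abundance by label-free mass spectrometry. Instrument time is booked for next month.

The proteins you hope to find are ones that arterial and venous cells in your gate may already make. Aplnr-CreER labels mostly gCap cells, but about one labeled cell in twenty-five lies in an artery or vein, including large ones. That tissue estimate may miss tiny vessels, and the fraction after sorting is unknown. Recovering more of these cells from one diet group could produce your predicted result without any change in capillaries. Detecting GPIHBP1 would offer little reassurance, since labeled venules also express its gene.

Before committing the cohort, try removing CD157⁺ cells and keeping Kit-high cells within your existing gate. Both stains need validation, so place boundaries with fluorescence-minus-one controls and collect parent, retained, and rejected fractions from each diet. Use qPCR to confirm that the retained cells lose Slc6a2, Amigo2, and Gja5 while keeping Aplnr. Tighten the gates until depletion levels off or protein yield becomes limiting.

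If the fractions will not separate, report a gCap-enriched proteome and stain sections to locate your leading hits.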